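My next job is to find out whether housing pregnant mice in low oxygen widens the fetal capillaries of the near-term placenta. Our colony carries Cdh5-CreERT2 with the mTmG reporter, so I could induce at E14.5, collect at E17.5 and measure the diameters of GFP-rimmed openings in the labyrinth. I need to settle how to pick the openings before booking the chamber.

I can't pick them by GFP alone. With Ai14, pulsed at E10.5 and examined at E12.5, this driver labels sinusoidal giant cells and syncytiotrophoblast layer I along with endothelium. Maternal blood spaces therefore get fluorescent rims. That pattern may not carry over to my reporter and stage, but if it does, I could report wider maternal spaces as dilated fetal capillaries.

So I need GFP co-stained with MCT1 (1:200) and Endomucin (goat, 1:200), keeping both markers out of the red channel that mTmG already occupies. I'll include both oxygen groups, plus induced Cre-negative placentas to show background or leak. Cre-dependent GFP in MCT1-positive, Endomucin-negative cells will mean that trophoblast is labeled. MCT4 alone won't do, since it marks layer II, which is spared in the Ai14 pattern.

If endothelium is well labeled and MCT1-positive cells are clear, green rims will serve for those samples. Until I see that, I'll select capillaries by Endomucin and take their diameters from that channel.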